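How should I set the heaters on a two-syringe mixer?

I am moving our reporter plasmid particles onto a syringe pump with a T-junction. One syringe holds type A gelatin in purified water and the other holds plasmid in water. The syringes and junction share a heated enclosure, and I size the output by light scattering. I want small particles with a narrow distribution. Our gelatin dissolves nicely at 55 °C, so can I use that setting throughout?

Best answer: Dissolve at 55 °C, but bring both feeds and the junction to about 37 °C before pumping. Gelatin that meets DNA hot can give particles over twice as large and far less uniform, possibly because compact packing needs helices that heat melts. Even room temperature is preferable. Confirm the best setting by sizing your output, since a junction mixes differently from a vortexer. If you need greater stability, heat the collected particles afterward: four cycles of 30 minutes at 55 °C and 5 minutes on ice stabilize them without crosslinker.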